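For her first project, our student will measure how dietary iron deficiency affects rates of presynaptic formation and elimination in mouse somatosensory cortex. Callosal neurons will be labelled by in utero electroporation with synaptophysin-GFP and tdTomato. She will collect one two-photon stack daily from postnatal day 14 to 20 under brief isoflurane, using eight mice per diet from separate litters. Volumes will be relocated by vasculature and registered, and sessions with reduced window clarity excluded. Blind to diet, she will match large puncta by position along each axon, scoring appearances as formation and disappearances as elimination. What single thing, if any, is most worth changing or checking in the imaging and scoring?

Your design already handles several likely problems. Separate litters give independent animals, blinding protects the matching, and excluding cloudy sessions limits false losses. The cortex grows during this week, but registration and the tdTomato axon outline should preserve local positions. Isoflurane may affect synapses, although exposure is brief and shared by both diets. Daily sampling will miss short-lived boutons, which is acceptable if you report day-to-day turnover.

The less secure step is treating a punctum seen in one stack as a presynaptic site. Synaptophysin-GFP also labels vesicle material travelling along axons, which is plentiful during development. Choosing large puncta removes many small carriers, but clusters can also move, merge and pause, and a paused cluster can look just like a bouton. One caught on Tuesday and gone minutes later would be scored as a formation that day and an elimination on Wednesday, without any synapse having changed.

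That error need not cancel between diets. Iron deficiency can impair mitochondrial energy supply and could plausibly alter transport and pausing. If cargo stalls and accumulates more often in deficient axons, they would show higher apparent formation and elimination even with identical synaptic turnover. Requiring presence on two consecutive days would reduce this, but would also discard many real young boutons. Observation over minutes separates the two better, because much of the cargo moves on that timescale while boutons generally stay put.

The main risk is therefore mistaking a change in vesicle trafficking for a change in synapse turnover, and I would replace the single daily stack with a short series. Three or four low-power stacks over about ten to fifteen minutes is a reasonable starting guess, with anaesthesia time matched between diets. She should count only puncta that remain stationary throughout, then match those across days.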